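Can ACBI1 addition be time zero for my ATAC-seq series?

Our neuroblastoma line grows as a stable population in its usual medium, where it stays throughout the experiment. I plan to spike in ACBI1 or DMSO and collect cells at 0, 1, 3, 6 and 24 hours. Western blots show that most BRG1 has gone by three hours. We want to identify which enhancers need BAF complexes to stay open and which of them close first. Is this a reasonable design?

Yes, count from the moment you add the compound.

A degrader needs a head start when you are testing the response to a separate event, such as a switch into differentiation medium. If drug and cue arrive together, cells may begin choosing a fate while the protein or its chromatin effects persist, and later depletion can look harmless.

Your cells remain in the same medium and the same state. There is no cue for degradation to fall behind, and losing the protein is itself the event you want to follow. Treating for a day before starting the clock would discard the early closures you care about.

Collect replicate treated and DMSO wells at each time, and keep parallel material for blots. Compare accessibility with the matching DMSO sample, then order enhancers by when they decline relative to protein loss. Check viability at 24 hours, and bear in mind that late changes are more likely to be indirect. ACBI1 also degrades SMARCA2 and PBRM1, so attributing a site specifically to BRG1 will take a selective perturbation.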